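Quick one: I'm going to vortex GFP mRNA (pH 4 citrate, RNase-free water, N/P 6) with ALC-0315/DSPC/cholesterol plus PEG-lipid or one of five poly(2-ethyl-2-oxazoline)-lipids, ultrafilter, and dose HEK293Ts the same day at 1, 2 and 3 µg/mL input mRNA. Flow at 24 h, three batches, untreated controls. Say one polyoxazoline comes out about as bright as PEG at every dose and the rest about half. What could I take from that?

Let's start with what we are dosing, which is input mRNA. Brightness therefore reflects everything from encapsulation and recovery through to uptake, endosomal escape and translation.

Could we be losing mRNA along the way? To explain the dim group, we would need about half to disappear from four formulations while the other two were spared. Degradation is an unlikely cause, because we have RNase-free water, mildly acidic buffer, shared handling and same-day dosing. At N/P 6 we also have ample ionisable lipid to capture the RNA. Vortexing and ultrafiltration will cost us some material, but shared losses cancel. A polymer that consistently made poorly loaded or sticky particles could lose more, although that would itself be a real weakness of the formulation under this process.

Next we should ask whether the tie is a ceiling, since these are generous doses for HEK293T cells. The percentage of positive cells could easily saturate, but we are comparing brightness and have three doses. If intensity climbs with dose for both leaders, we can dismiss that concern. Only flat curves would call for lower doses.

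So we can take it that one polyoxazoline-lipid is a workable replacement for PEG-lipid in this formulation, giving comparable GFP expression per input mRNA in HEK293T cells at 24 h, while the other four give about half. That is the candidate to carry forward. Measuring particle size and recovered, encapsulated RNA would help explain the ranking, while performance in animals and immunogenicity remain separate questions.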